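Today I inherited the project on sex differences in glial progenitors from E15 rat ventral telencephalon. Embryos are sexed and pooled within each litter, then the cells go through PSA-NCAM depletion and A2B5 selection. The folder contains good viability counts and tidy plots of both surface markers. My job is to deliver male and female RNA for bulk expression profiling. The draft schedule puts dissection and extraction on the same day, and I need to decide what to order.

Nothing in the folder tells me how many selected cells are neurons. In dorsal tissue at this age, almost eight in ten are, because postmitotic neurons also bind A2B5 and lack PSA-NCAM. I must measure the ventral fraction myself. A second column would recover the same mixture, and I could end up profiling sex differences in neurons.

1. I will stain each fresh isolate for βIII-tubulin and multiply total cells by the negative fraction to estimate progenitor yield. If neurons are absent throughout, the schedule stands.
2. Otherwise, I will use their poor attachment and survival against them. The cells go onto fibronectin/laminin at 37°C in serum-free DMEM/F12 with N2 supplements and 10 ng/mL bFGF.
3. I will grow them for about seven days and passage twice, throwing away whatever floats. The medium matters most. With PDGF-AA in place of bFGF, neurons live and progenitors all but vanish, while serum produces astrocytes.
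4. I will score 300 cells in a sister culture. Finding no βIII-tubulin means less than roughly 1% contamination at 95% confidence. Any survivors may call for another passage.
5. I expect A2B5, nestin and Sox2, without Olig2, PDGFRα, NG2, O4, CD44 or GFAP. Stem cells could look similar, so I will also run six-day differentiations. PDGF-AA at 1 ng/mL with T3 and T4 at 45–50 nM each should give GalC+ cells, and 2% fetal bovine serum should give GFAP+ cells. NT-3 at 10 ng/mL with 100 nM retinoic acid should give neurons only in unsorted controls.
6. I will rinse and lyse both sexes after identical times and passages.

The evidence for this procedure is narrow, and preservation of the transcriptome is untested, so I will call the samples culture-expanded. If we need the embryonic state itself, I should pilot single-cell sequencing.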